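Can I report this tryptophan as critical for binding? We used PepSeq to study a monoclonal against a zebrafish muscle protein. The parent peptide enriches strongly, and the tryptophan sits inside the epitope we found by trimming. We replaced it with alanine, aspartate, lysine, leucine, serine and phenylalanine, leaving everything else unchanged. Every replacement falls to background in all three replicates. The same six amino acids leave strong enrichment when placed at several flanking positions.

Yes. A drop would be misleading if your case rested on introducing a lone cysteine, which tends to reduce PepSeq enrichment even far from the epitope. A single changed score would also be weak evidence, since context can shift Z in either direction.

None of your replacements is cysteine, however. Six chemically varied residues all abolish the signal at this position and are tolerated in the flanks, and your trimming agrees. The straightforward reading holds, so report the tryptophan as critical and list the substitutions you tested.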